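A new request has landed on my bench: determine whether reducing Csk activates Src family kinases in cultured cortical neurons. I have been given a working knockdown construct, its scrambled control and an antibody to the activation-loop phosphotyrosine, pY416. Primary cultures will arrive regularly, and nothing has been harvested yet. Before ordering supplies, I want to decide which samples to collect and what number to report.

The usual approach is to blot whole lysate for pY416 over total kinase, and it can show almost nothing even when activation is real. Csk is brought to the plasma membrane, while perinuclear Fyn sees little of it and probably dilutes the response. Pulling down Src and Fyn with antibodies would mix the same pools. I want the fraction attached to surface proteins, so this is my sequence.

1. About two days after transfection, I will rock paired, intact cultures for 30 minutes at 4°C in 0.5 mg/mL sulfo-NHS-biotin in PBS. Two washes of PBS with 50 mM glycine will quench it.
2. I will harvest in 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100, adding EDTA-free protease and phosphatase inhibitors. Hot SDS here would ruin the experiment, since I catch the kinases only through their biotinylated neighbors.
3. The extracts need an hour on ice, sonication, and five minutes at 5,000 × g at 4°C. I must remember to retain input.
4. The remainder goes onto streptavidin-Sepharose for an hour at 4°C, followed by thorough washes in 50 mM Tris, 150 mM NaCl and 2 M urea.
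5. I will boil beads and input for five minutes in SDS sample buffer with 100 mM DTT and blot them together, fixing the loads from a dilution series.

The number to report is knockdown R over control R, where R is pull-down pY416 over input pY416. A one-sample t test will compare it with one across preparations. Both raw signals belong in the report, as global activation could cancel out in R.

I also need no-biotin, cytosolic-marker and equal-capture checks, plus total Src and Fyn on the beads. Surface L1-CAM and N-cadherin can respond to activation, so neither can be my denominator.

I won't be able to assign pY416 to Src or Fyn, or see kinase that detaches. The evidence is narrow, with no direct comparison against fractionation, so my own pilot must establish the effect size and replicate count.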